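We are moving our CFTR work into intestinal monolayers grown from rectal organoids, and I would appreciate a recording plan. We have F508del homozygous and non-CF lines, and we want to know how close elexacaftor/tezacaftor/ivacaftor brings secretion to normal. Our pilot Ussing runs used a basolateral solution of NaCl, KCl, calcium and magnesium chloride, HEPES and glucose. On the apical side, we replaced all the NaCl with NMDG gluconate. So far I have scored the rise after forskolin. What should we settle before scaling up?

Change the solutions first, because they lack both phosphate and apical sodium. Together these support corrector-rescued F508del current without detectably changing wild-type current. Your non-CF lines could thus perform beautifully while the treated lines appear further from normal than they otherwise would. The evidence is narrow and concerns airway and rat thyroid cells, so verify it in your intestinal monolayers.

1. Supply each side with 1.24 mM K₂HPO₄ plus 2.4 mM KH₂PO₄. These bring 4.9 mM potassium, so lower KCl to compensate. Store the phosphate apart from the calcium, titrate the finished solution to pH 7.4 at 37°C, and discard it if it clouds.
2. Replace NMDG gluconate with sodium gluconate. You keep the chloride gradient and restore the sodium that the enhancement needs, probably for coupled phosphate uptake. Adding phosphate alone would not be enough. Block any sodium channel current with amiloride.
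3. Score the fall after CFTRinh-172 as your current, I. Triple therapy produces considerable current before forskolin, which your present scoring misses. Use the same baths for treated, vehicle and non-CF monolayers, and present 100 × I(treated)/I(non-CF) next to the vehicle result.
4. Split sister monolayers between baths with and without phosphate, keeping apical sodium in both and matching potassium, chloride and pH. If the effect applies, I(with)/I(without) will be above one for treated cells and close to one for non-CF cells.
5. For a faster first look, start a treated monolayer with sodium but no phosphate, then add pH-matched phosphate apically. Allow about ten minutes and confirm that CFTRinh-172 removes any extra current, since phosphate uptake itself can be electrogenic.

Describe the pilot values as specific to their solutions and as probable underestimates, and replace them with new recordings. There is no established factor for converting them, nor is the best phosphate concentration known.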